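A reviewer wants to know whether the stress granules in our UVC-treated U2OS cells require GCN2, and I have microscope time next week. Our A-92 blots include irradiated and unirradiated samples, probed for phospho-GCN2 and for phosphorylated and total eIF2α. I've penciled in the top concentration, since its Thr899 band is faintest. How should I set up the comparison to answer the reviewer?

Revisit the dose first. Thr899 phosphorylation can outlast A-92's block of eIF2α phosphorylation, so your top concentration may add stress and confound the granule counts. From your blots, select the lowest dose that abolishes the UV-driven rise in phospho-Ser51/total eIF2α while leaving unirradiated cells no higher than baseline. Image that dose and vehicle, each with and without UV. Findings differ across labs, so include GCN2-depleted cells to verify both blot and phenotype. Some granules can form despite GCN2 depletion, so don't escalate to eliminate them.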